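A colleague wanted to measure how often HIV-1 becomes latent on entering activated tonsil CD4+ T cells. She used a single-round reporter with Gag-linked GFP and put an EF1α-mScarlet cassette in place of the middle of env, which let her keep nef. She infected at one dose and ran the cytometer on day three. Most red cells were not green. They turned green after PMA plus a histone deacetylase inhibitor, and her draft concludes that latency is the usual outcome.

The conclusion is premature, because her cassette lies in the tat/rev intron. Even with intact exons, this can deplete Tat, which drives transcription, and Rev, which exports the RNA encoding Gag-GFP. Either shortage looks like latency. Her cocktail offers no reassurance, since it can largely override a lack of Tat.

She should move the cassette past both second coding exons, near the env/nef junction, and accept losing Nef. Env should stay disabled by a separate internal deletion, with the splice sites, Rev response element, polypurine tract, and 3′ LTR preserved.

The effect has not been consistent across laboratories, so she should transfect both versions alongside the unmodified parent and measure spliced tat/rev relative to gag by RT-qPCR, then each transcript separately. Low RNA together with a weak response to PMA/ionomycin would implicate the construct.

Finally, she should titrate both reporters, because latency falls as inoculum rises. She should plot double-positive cells over all red cells against total infection and compare Deming fits where the ranges overlap. The cultures should run beyond day five, since many early silent cells are merely slow.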